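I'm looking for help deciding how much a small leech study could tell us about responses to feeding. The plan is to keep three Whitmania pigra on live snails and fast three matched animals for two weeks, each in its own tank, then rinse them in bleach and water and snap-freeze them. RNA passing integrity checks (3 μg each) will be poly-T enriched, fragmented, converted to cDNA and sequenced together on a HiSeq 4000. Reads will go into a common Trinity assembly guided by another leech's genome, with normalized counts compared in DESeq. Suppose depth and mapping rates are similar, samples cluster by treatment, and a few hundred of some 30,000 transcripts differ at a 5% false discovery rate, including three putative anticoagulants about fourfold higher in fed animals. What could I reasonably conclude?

Besides nutritional state, the fed leeches differ in having snail material in their guts. Bleach will not remove it, and poly-T selection captures snail messenger RNA, so this error would not cancel between groups. However, ingested RNA is being digested, and an assembly guided by a leech genome should exclude most snail reads. Similar mapping rates also argue against a large foreign fraction. A few conserved snail transcripts could slip through, but they should be essentially absent from fasted animals, unlike anticoagulant candidates present in both groups at a fourfold difference.

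Normalization could also mislead if feeding shifted most transcripts or greatly changed tissue proportions. With only about 1% of transcripts detectably changing, there is little sign of a shift large enough to manufacture a fourfold increase.

It is therefore reasonable to conclude that snail feeding, compared with two weeks of fasting, changes the relative whole-body abundance of a few hundred transcripts, including three putative anticoagulants that are higher in fed animals. Separate tanks and joint sequencing support attributing this to treatment, although three animals per group will miss subtler changes. The comparison does not distinguish induction by feeding from decline during fasting, and the three transcripts remain feeding-responsive candidates whose anticoagulant activity would need a functional assay.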